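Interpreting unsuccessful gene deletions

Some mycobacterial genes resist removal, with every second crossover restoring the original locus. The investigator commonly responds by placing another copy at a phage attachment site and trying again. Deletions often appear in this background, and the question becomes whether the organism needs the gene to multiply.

Isolating a mutant demands more than viability, because the cell must also arise, compete and withstand counterselection. A deletion obtained only with complementation may therefore be harmless. Test it by transforming the deleted strain with an empty vector that targets the occupied site and confers a different resistance. Select for that resistance alone, then confirm loss of the old marker and the gene. Exchange about as efficient as with a gene-bearing control demonstrates dispensability and supplies the null. Exchange with the control alone supports essentiality under the conditions used.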